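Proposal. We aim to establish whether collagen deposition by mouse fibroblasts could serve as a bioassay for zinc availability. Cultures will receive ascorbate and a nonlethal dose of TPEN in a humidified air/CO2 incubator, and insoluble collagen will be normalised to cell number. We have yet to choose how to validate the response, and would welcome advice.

Review. Slower proliferation is the obvious concern, but normalising to cell number covers it. I am more interested in your reliance on one depleting agent, since removing one chemical species often shifts a relative that affects the same outcome. Repeated iodide treatment, used to clear peroxide from petals, also raises their superoxide signal by an unknown route.

Here the relative is copper, which collagen cross-linking requires, so your assay could overstate zinc dependence. Under oxygen, TPEN extracts even well-buffered Cu(I) by locking it up as Cu(II). Zinc rescue would validate nothing about metal identity, because it also stops copper capture.

Include the permeant Cu(I)-selective chelator PSP-2, alone and with equimolar Cu(I), beside vehicle and TPEN. Titrate for your exposure time and measure cellular metals, including iron and manganese. A collagen loss with PSP-2 that copper loading abolishes would disqualify the assay as zinc-specific.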